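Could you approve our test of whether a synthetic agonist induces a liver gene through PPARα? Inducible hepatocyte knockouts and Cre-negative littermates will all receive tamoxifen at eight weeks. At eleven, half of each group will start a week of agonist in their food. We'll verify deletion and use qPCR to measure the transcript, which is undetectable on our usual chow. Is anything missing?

Tamoxifen can affect the liver, but dosing every mouse balances that. I also looked at what precedes your intervention, because cells bring their past into an assay. Rat insulin-producing cells, for example, lose their growth response to glucocorticoids within a week of serum-free culture, for unknown reasons.

In an inducible knockout, the troublesome past is a diet that has already turned the target on. Expression can then outlast the receptor and pass for independence. Your transcript, however, is off on chow, and the agonist first arrives three weeks after tamoxifen, so there is no earlier induction to inherit.

Run it as written on your usual chow. Compare induction between genotypes, and read its loss in the knockouts as dependence on hepatocyte PPARα.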